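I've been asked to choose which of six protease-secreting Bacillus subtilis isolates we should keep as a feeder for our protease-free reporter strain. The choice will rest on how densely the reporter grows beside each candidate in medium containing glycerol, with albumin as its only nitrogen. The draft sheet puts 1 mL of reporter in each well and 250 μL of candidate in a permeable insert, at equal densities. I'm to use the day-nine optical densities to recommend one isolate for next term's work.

First I must give the candidates the wells and move the reporter into the inserts. My ranking is worthless if the layout stops good feeders from growing. With producers confined to the insert and about 80% non-producers around them, Bacillus on albumin shows no measurable growth in nine days. That is known for one background, so I'll treat it as a real risk for these six. Nutrient drain by non-producers is the likely explanation, although a prolonged lag is also possible.

Next I'll check the recipe, 1% bovine serum albumin and 0.5% glycerol, to be sure that the salts contribute no usable nitrogen.

Then I'll calculate the share. Cells equal density times volume, and I need reporter cells divided by all cells on both sides. The draft gives 1/1.25, or 80%. Reversed, it gives 0.25/1.25, or 20%, at which I expect both partners to grow within nine days, static at 30°C.

Since I'm ranking by yield, visible rescue isn't enough. Even a reporter minority might reduce it. Results also differ between labs, with some mixtures finishing late or outgrowing pure producers, so I need my own curves. For each candidate, I'll fix the layout and its inoculum and run replicates with 0, 20, 50 and 80% reporter, at high and low albumin. That means inserts holding cell-free medium or reporter at 1, 4 and 16 times the well's density.

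I'll add controls on 0.5% glutamic acid with 0.5% glycerol. If a pair fails there, I'll suspect antagonism or my setup.

I'll follow everything to its plateau and keep flat cultures well past the point where that candidate alone levels off. This tells me whether yield suffers, though not why. Where mixtures keep pace I'll retain the ratio, where they catch up I'll extend the endpoint, and where they stay low I'll raise the feeder share.

I'll recommend the isolate that supports the highest reporter plateau from the large well, and specify its ratio and harvest day.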